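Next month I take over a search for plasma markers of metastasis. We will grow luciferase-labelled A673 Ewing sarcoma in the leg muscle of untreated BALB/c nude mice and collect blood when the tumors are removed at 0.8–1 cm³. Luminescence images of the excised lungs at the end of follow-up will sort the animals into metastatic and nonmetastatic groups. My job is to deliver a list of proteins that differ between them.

My list can only be as good as those group labels. With A673 in BALB/c nude muscle, close to half of untreated mice end up with microscopic lung metastases that the camera fails to register. Their plasma would land in my nonmetastatic group and blur any real marker. I can't borrow the readout from athymic nudes, whose larger lesions glow in excised lungs.

So I'll have every lung fixed, sectioned and stained with hematoxylin and eosin, however normal it seems. Not every lab sees the same pattern, so I'll confirm our cells' luminescence and compare images with slides in the first ten mice before we scale up.

My benchmate asks, "Why would the strain matter? And would you do anything differently if it weren't the strain?"

The likely explanation is that this host keeps the lesions too small to image, although different follow-up times could produce the same appearance. Either way, a dark lung can contain tumor, so the advice stands. I'll assign the plasma samples to groups from the slides.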